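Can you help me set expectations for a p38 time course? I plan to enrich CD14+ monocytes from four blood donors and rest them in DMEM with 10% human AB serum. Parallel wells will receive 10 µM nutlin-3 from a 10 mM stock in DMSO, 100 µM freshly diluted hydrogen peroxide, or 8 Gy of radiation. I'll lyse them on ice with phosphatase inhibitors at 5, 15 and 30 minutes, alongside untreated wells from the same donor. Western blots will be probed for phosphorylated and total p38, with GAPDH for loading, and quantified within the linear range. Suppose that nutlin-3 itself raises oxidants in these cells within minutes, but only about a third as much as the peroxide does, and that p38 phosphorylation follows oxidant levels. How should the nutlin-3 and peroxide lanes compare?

Let's imagine that we credit nutlin-3 with a signal it didn't cause, despite even loading and clean untreated lanes. Working backwards, we reach the DMSO, which the untreated wells never receive. Our thousandfold dilution gives 0.1%, a level that monocytes generally tolerate, with stress responses mainly a concern at around ten times that or more. To mislead us, the solvent would have to produce a sizeable share of the nutlin-3 response within 30 minutes, which is unlikely. A matched vehicle well would confirm this cheaply.

We might also worry that serum catalase, or pyruvate if our DMEM contains it, consumes the peroxide. That can shorten the pulse, but our threefold difference already refers to oxidants in the cells, so we shouldn't discount it again. It mainly means that the peroxide signal could be fading by the last time point.

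We should therefore expect both treatments to raise phosphorylated p38 within about 5 to 15 minutes, with nutlin-3 giving roughly a third of peroxide's increase above the same donor's untreated level. If peroxide takes the ratio of phosphorylated to total p38 from 1 to 4, for example, nutlin-3 should take it to about 2. Total p38 and GAPDH should stay essentially unchanged.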